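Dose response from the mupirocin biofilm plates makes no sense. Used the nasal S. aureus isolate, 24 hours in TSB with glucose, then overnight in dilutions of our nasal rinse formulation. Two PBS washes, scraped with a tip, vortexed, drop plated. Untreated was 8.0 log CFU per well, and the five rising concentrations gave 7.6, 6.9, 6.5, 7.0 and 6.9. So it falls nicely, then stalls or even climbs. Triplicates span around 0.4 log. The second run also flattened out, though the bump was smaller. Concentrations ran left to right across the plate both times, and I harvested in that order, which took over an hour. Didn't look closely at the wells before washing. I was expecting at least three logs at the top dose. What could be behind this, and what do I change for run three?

My best bet is a real plateau. Mupirocin is mainly bacteriostatic and kills established biofilm slowly, so levelling off at 1 to 1.5 logs is plausible, and three logs overnight was optimistic. The 0.5 log bump is barely larger than your triplicate spread and shrank on repeating, so I wouldn't interpret it yet.

Dose is also confounded with position and harvest time, as later wells could dry out or recover while waiting. Tip scraping and clumping add scatter. Finally, the stronger dilutions contain more vehicle, which could change pH, precipitate ingredients or alter how much biofilm survives washing. Mupirocin works better at mildly acidic pH.

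For run three, I would make these changes:

1. Randomize positions, fill the outer wells with PBS, and harvest in blocks containing one replicate of each dose. Include untreated wells at the start and end.
2. Count extra wells just before treatment, so you can separate killing from prevented growth.
3. Run matched vehicle dilutions and mupirocin alone, keeping medium strength constant.
4. Inspect wells for precipitate or lifting biofilm before washing, and check the pH, since glucose cultures acidify.
5. Wash each block just before harvesting, scrape in a fixed pattern, and hold suspensions on ice. Bath sonicate for five minutes if you can, then vortex. Stain the scraped wells with crystal violet to see what you missed.
6. Pellet and resuspend all samples before plating to limit drug carryover. Suspect it if the least diluted drops give disproportionately few colonies.

If the early and late controls differ, timing matters. If mupirocin alone keeps killing while the formulation stalls, investigate the vehicle. If both flatten with a randomized layout, accept the plateau, and check the MIC if you haven't, since nasal isolates can be resistant. To get more killing, try 48 to 72 hours with daily redosing or add an antibiofilm agent, as higher concentrations are unlikely to help.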